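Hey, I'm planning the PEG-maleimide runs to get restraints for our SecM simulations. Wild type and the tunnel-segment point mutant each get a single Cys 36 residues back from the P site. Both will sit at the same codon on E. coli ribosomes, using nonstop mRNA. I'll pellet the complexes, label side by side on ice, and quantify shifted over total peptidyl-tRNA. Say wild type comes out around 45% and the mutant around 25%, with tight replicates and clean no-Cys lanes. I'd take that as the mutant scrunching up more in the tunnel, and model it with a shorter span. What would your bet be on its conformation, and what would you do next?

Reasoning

Thirty-six extended residues span roughly 120 Å, against a tunnel about 100 Å long, so this cysteine should lie near the exit. Compaction could pull it inward and reduce labelling. However, wild-type SecM is itself expected to compact as it engages the tunnel. A mutation disrupting that engagement would more naturally preserve or relax the compaction than increase it.

The shared codon removes a difference in register, and clean no-Cys lanes exclude background labelling. Counting only peptidyl-tRNA largely excludes released chains. Tight replicates make the difference credible, but do not establish that it measures distance.

The conversion to distance assumes that both chains present the cysteine to the same surroundings. Yet SecM interacts with the ribosomal RNA and tunnel proteins, and altering those contacts can change how the chain lies in the vestibule, and possibly the local shape of the wall. A bulky PEG reagent is sensitive to that clearance, while maleimide chemistry depends on thiolate formation, which nearby negatively charged RNA suppresses. An equally long or longer chain could therefore label less. For simple first-order labelling to completion, 45 and 25 percent represent only a twofold rate difference, well within reach of such effects. A single endpoint could also reflect different reactive fractions.

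The bet, with moderate confidence, is that the mutant is about as extended as wild type or more so, with its cysteine in a less reactive setting. A shorter span should not yet be imposed.

The next experiment is a short cysteine scan in both constructs, roughly 28 to 40 residues from the P site, with time courses to separate rates from plateaus. Extra compaction should displace the mutant's whole accessibility transition toward larger residue separations. A local dip or altered plateau would give no grounds for a distance restraint.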